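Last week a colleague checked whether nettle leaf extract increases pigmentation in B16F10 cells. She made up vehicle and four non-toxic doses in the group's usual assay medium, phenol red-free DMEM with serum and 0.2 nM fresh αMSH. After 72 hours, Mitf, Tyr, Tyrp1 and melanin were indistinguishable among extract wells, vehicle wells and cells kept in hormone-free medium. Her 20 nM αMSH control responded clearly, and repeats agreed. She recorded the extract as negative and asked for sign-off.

Her conclusion is sound. A flat result in this line deserves suspicion when the extract is the only stimulus offered. Without keratinocytes, the cells lose their normal supply of αMSH, and an extract that merely boosts the response to it has nothing to boost. A good positive control offers no protection, since those wells get their own hormone. The remedy in that case is to repeat with a trace of αMSH too small to act alone, or to grow the cells with keratinocytes.

Her medium, however, already delivered 0.2 nM αMSH alongside the extract. The vehicle wells matched the hormone-free cells, so this background was not driving pigmentation, and the response at 20 nM shows there was room for an increase. The extract had a fair opportunity to enhance the signal.

She should complete the usual write-up, giving 2^(−ΔΔCt) relative to vehicle and blank-corrected melanin per unit protein, with confidence intervals. The record should state the medium composition and dose range. I am happy to sign it off so she can start the next extract.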